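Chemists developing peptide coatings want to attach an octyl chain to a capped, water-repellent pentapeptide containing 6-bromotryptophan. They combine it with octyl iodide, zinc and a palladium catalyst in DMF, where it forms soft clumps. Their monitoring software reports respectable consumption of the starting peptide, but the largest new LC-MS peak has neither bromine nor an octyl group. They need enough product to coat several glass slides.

The usual response, adding more reagents, leaves the clumped peptide undissolved.

**Question 1. What went wrong?**

Poor solubility in DMF accompanies sluggish Negishi coupling and debromination, which the software counts as consumption.

**Question 2. What should replace DMF?**

Use dry, degassed 3:2 DMF/DMSO, checking dissolution at reaction concentration. DMSO dissolves the peptide and allows coupling, but a DMF-rich blend works better than DMSO alone.

**Question 3. Is that ratio settled?**

No, support for it is limited. Screen 3:2 and 3:1 in small portions, choosing whichever gives more product and less debromination.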